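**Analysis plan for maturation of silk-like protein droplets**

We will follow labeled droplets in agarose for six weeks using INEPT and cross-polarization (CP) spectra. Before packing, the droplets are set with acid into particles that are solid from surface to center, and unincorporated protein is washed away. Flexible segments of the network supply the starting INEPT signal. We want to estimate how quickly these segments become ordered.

We will fit INEPT to a decay with a plateau and CP to a saturating rise. A forced decay can mislead when droplets retain a liquid interior. There, solid can appear within hours, yet INEPT may sharpen and grow even after CP levels off, probably because the liquid protein tumbles faster. Our particles are already solid throughout and washed, so they have no such pool, and the ordinary fits are appropriate. Since aging behavior varies between laboratories, we will inspect residuals and linewidths before reporting the rates.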